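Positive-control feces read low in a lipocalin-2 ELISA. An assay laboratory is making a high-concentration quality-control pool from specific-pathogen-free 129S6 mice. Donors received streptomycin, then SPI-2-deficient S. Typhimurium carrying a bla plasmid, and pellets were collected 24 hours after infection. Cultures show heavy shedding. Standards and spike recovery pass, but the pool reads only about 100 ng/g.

The telling detail is a SPI-2 mutant given after streptomycin. Such donors can be heavily colonized yet almost uninflamed on day one despite retaining SPI-1, so the reading is probably correct.

After verifying the strain's ampicillin resistance, gavage fresh donors once with 20 mg ampicillin sodium salt dissolved in 50 µL sterile water. Deliver 5 × 10^7 CFU orally after 24 hours, and collect pellets a day later. Expect levels well beyond 200 ng/g. Evidence across colonies is sparse, so test a few donors, including cecal histology, before pooling.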